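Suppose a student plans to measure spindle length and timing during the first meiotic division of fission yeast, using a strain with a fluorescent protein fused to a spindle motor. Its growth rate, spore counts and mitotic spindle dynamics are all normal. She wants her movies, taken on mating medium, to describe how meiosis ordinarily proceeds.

A tag can spare mitotic spindle dynamics while altering meiotic ones.

**1. Where does this happen?**
In fission yeast, the motor fusion Pkl1-3×GFP passes all three of her checks, yet makes meiosis I metaphase last longer with a shorter spindle.

**2. How can she tell whether her fusion does likewise?**
She should film about 20 tagged and 20 untagged zygotes, matching medium and tubulin marker, and compare length and duration for assembly, metaphase and anaphase separately.

**3. What if they differ?**
She should test a replacement tag or measure only the unaffected phases.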